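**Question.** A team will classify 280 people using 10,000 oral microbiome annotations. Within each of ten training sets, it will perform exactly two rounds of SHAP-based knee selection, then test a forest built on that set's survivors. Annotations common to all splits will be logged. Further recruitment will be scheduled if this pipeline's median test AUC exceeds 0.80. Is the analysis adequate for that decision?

**Model answer.** Leakage is the usual objection, but selection stays inside the training sets and the number of rounds is fixed.

The plan does intersect thresholded rankings, which loses any feature that falls short once. SHAP can thereby produce an empty consensus where Gini averaged over 20 forests would not, at similar accuracy. Evidence across labs is mixed, so a team seeking biomarkers should compare the two, and inspect earlier rounds when easy separation masks the loss of informative features.

This team's log may indeed be short. However, no forest is built from it. Each uses its own split's survivors, so its test AUC measures the pipeline's performance whether or not the ten lists overlap. The analysis is adequate: run it as written, take the median of the ten test AUCs, and schedule recruitment if it exceeds 0.80.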